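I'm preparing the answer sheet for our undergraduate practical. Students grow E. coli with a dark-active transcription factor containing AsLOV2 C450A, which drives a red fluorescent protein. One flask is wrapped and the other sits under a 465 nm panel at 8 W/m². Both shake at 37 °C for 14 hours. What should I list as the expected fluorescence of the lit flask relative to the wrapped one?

List it as much lower, provisionally a tenth or less. Equal fluorescence sounds logical because C450A prevents the photoadduct, yet a night of blue light can still switch the domain. Your dose is 8 W/m² × 50,400 s, about 400 kJ/m², and roughly 350 is sufficient.

The exact size is uncertain for your construct, so rehearse once. Divide fluorescence by OD in each flask, then divide the lit value by the wrapped value. Check that the lit broth remains at 37 °C and that an insert-free strain stays bright.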